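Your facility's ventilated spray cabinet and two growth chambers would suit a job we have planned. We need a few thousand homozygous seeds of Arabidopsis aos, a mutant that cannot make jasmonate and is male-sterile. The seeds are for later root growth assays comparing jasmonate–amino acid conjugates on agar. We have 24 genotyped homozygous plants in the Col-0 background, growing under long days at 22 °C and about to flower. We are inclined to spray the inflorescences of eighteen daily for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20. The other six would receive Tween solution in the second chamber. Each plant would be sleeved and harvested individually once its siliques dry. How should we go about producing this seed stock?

Because aos is blocked in making jasmonate but still responds to it, methyl jasmonate should restore filament elongation, pollen viability and anther opening. Only buds at the right stage respond, so daily spraying catches successive flowers. The rescue leaves the genotype untouched, and selfed seed will all be homozygous. Even a modest ten siliques per plant with twenty-five seeds each would give you 4,500 seeds from eighteen plants, with the sleeves catching whatever shatters.

Some of the spray will evaporate, and the vapour could rescue your controls. However, the cabinet extracts the drift, and the six controls live in a separate chamber, away from vapour coming off treated leaves. They should remain essentially seedless, showing that seed set depends on treatment.

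Stray pollen is another possibility, since a male-sterile flower accepts whatever arrives, and wild-type pollen would give offspring able to make jasmonate. But Arabidopsis pollen travels poorly, rescued flowers pollinate themselves, and exchange among your genotyped plants still yields homozygotes. Harvesting individually also keeps any doubtful lot separate.

The last question is whether jasmonate could travel with the seed into your root assays. Early siliques will be sprayed while developing, so some exposure is plausible. Yet surface deposits land on the pod wall, which you discard, the methyl ester evaporates, and living tissue metabolises what it absorbs during the weeks of ripening. Ordinary seed sterilisation and rinsing reduce surface residue further. Any remaining trace would be shared by seedlings on every conjugate and on control plates, so it is very unlikely to distort your comparison.

I am confident you can produce the stock just as you propose. Spray the eighteen daily in the cabinet for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20, keep the six Tween controls in the second chamber, then sleeve the plants and harvest each once dry. You should see a stretch of filled siliques on each treated stem, together holding comfortably enough seed for your assays.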